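Dear colleague,

Blue light flashes on a mouse's head as it explores a maze. Even without any light-sensitive protein, the animal may stop preferring the new arm, possibly from distraction. With controls already at chance, no memory deficit can show.

Similarly, a supposedly harmless fluorescent tag can kill cells that handle proteins badly. Measure a toxic protein against that tag, and those fragile cells seem tolerant. Both baselines have already moved where the treatment was meant to go.

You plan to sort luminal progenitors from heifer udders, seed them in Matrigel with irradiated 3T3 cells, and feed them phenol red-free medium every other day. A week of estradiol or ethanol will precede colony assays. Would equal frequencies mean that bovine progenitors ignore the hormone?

Your controls get an intervention too, which may spend the available response. The feeders are your flashing light or tag. With human cells they can raise progenitor frequency, probably masking a doubling by estradiol, so you might dismiss a real effect. Human findings are mixed, and for cattle I'm only suspicious.

The maze experiment needs its light, but your feeders may be dispensable. Try 50,000 progenitors per well with and without them, each with vehicle or 10 nM estradiol. If cells alone maintain their input frequency, base your conclusion on those wells. Check PGR, GREB1, H19 and ESR1 at 24 hours, and maybe on treatment day seven. PGR generally rises in human cultures, but flat PGR and TFF1 alone shouldn't condemn yours.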